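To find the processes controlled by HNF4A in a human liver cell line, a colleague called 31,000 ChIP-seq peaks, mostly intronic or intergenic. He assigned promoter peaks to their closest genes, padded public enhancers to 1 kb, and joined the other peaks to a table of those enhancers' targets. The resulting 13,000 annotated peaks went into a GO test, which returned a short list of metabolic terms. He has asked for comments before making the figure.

The main revision is to restore the 18,000 peaks lost in the join. Using enhancer targets is sensible, since regulation can bypass the closest gene. However, absence from an incomplete table says little about whether a site functions. Removing such sites lowers sensitivity enough that you should expect no advantage over ordinary nearest-gene annotation. The links pay off once proximity fills their gaps.

The second revision is to remove the padding, which is far likelier to worsen enrichment than improve it.

Please rebuild the analysis in this order.

1. Retain nearest-gene assignment within 5 kb of transcription start sites.
2. Define enhancers from DNase hypersensitive sites and CAGE enhancers combined across cell types, at their original widths, with promoter windows subtracted.
3. Accept every target supported by a direct ChIA-PET contact, CAGE expression correlation or DNase signal correlation, even if an enhancer gets several. Merely sharing a CTCF loop adds little.
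4. Give all other distal peaks to the gene with the closest start site. All 31,000 should now have an assignment.
5. Use Poly-Enrich or another test that corrects for each gene's assigned sequence length.

For validation, label HNF4A's own GO biological process annotations containing 15–2,000 genes as positives. Draw the same number of size-matched negative terms, avoiding close relatives of the positives. Count true positives, false positives and false negatives at FDR < 0.05, and average F1 = 2TP/(2TP + FP + FN) across ten draws. Before claiming an improvement, repeat this for several factors, compare against nearest-gene assignment by paired Wilcoxon test, and confirm on factors you set aside. Start each map from the same peaks, because scores rise with peak count.

This score favors coverage and treats annotations as a stand-in for regulation. The figure can therefore support claims about processes, but individual enhancer-gene pairs need stricter evidence from liver cells.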